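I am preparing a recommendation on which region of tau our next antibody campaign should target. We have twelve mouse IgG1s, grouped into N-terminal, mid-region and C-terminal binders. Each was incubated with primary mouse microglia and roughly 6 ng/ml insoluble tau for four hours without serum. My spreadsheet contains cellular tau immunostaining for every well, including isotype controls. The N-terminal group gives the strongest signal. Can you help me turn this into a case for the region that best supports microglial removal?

Each value in your spreadsheet arises from two competing processes: tau enters cells throughout the incubation, and lysosomes break it down. Antibodies that engage Fcγ receptors promote the breakdown and can bring staining to around half of control. Complexes that fail to engage them can still accumulate. Your bright N-terminal group could thus be the least useful, so rescore the antibodies before comparing regions.

1. Confirm from a time course that control tau was well above background at four hours. Check that detection used a non-mouse antibody against a distant epitope. This is especially important here, because masking could make an entire group look effective. Use a second detector where needed.
2. Fill any gaps with 0.01–10 µg/ml antibody, premixed with tau for 30–45 minutes at 37°C, alongside isotype, tau-only and untreated wells.
3. Take S as above-background tau spot area per viable cell. Compute net lowering, 1 − S(candidate)/S(isotype), within each of three preparations. Higher scores are better, and negative scores mean accumulation.
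4. Test the leaders from each region for a rebound, using effectorless counterparts or anti-CD16/CD32 titrated up to about 3 µg/ml from 1.5 hours before exposure. A clone that stays dim may be blocking entry or detection.
5. Titrate bafilomycin A1 from one hour before exposure, in both the presence and absence of antibody. Rescue points to lysosomes, although it also reflects basal degradation.
6. Verify arrival in acidic compartments using pHrodo-labelled antibody, with a tau-free comparison. Any claim about uptake also needs tau depletion from the medium.
7. Now plot net lowering by region at matched doses, treating each antibody as one observation. Favour a region where several clones give receptor-dependent lowering.

Keep the recommendation provisional. A few clones per region cannot cleanly separate epitope from affinity, the expected direction has limited support beyond your own controls, and reduced staining establishes neither complete destruction nor benefit in vivo.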